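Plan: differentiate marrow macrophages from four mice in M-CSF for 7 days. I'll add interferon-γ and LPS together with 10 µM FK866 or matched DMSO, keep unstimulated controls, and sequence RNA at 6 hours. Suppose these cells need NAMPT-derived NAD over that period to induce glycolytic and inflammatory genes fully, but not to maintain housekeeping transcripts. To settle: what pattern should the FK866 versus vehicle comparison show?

We can follow the signal from nicotinamide to read counts. NAMPT converts nicotinamide to NMN, which becomes NAD. FK866 blocks that supply, while activated macrophages keep consuming NAD through enzymes such as PARPs. The existing pool and other synthesis routes could cushion the fall, but we have supposed that NAMPT is needed within these six hours. The earliest transcripts may therefore escape, while those accumulating later bear more of the effect.

Could the drug act somewhere else along the way? At 10 µM we are far above its nanomolar potency, so off-target effects or injury deserve a thought. To change the pattern, they would have to reverse the NAD effect or damage enough cells to degrade transcripts broadly. FK866 is fairly selective, and death from NAD depletion generally takes much longer than six hours, so neither is likely. A viability reading and an NMN rescue would strengthen the attribution to NAMPT, but the prediction does not depend on them.

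Next the RNA goes through extraction and library preparation. Detached cells would be left behind, but there should be few this early. Sequencing then turns amounts into proportions, so a uniform fall in all transcripts could disappear during normalization. Here housekeeping transcripts are maintained, giving us a stable baseline against which a selective loss remains visible.

We should see blunted induction with FK866. Compared with stimulated vehicle cells from the same mouse, inflammatory genes such as Il1b, Il6 and Nos2 and glycolytic genes such as Slc2a1, Hk2 and Pfkfb3 are likely to show negative log fold changes, although individual genes will vary. Many should still sit above unstimulated levels, while housekeeping transcripts stay near zero change. At the pathway level, we expect both glycolysis and the inflammatory response to be enriched among the downregulated genes.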